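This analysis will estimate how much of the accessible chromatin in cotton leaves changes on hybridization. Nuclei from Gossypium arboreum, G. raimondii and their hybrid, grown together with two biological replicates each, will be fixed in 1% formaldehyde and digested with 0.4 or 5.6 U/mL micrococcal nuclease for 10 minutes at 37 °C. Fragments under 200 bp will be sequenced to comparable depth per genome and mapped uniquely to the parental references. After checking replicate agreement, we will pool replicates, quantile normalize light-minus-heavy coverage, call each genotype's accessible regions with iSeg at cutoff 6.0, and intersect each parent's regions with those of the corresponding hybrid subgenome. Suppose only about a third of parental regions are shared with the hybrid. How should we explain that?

The overlap depends on how reproducibly regions are called as well as on biology. Light-minus-heavy coverage is a difference between two noisy measurements, and it shifts with the extent of digestion in each nuclear preparation. A stringent cutoff then turns small fluctuations into presence or absence, so a region scoring 6.2 in a parent and 5.8 in the hybrid counts as lost. With many regions near the threshold, even identical chromatin could give low overlap. Good genome-wide replicate correlation does not exclude this, and quantile normalization does not remove local noise.

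We will therefore call regions in each replicate separately and compare overlap within genotypes against overlap between them at matched depth. We will also check whether apparently lost regions retain signal in the hybrid, and test the union of regions for a genotype-by-digestion interaction, keeping replicates separate.

One-third sharing does not by itself mean that two-thirds of accessible chromatin changed. Much of the mismatch could be technical, and we will attribute to hybridization only differences that exceed replicate variation.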